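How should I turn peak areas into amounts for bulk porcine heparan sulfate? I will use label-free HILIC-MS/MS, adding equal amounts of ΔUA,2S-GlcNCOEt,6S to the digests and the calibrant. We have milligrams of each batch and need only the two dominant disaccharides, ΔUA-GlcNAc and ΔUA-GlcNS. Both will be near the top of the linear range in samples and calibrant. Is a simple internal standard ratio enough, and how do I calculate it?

A constant background matters when an analyte is dilute enough for its signal to approach that background. In this assay, the known concern is scarce ΔUA,2S-GlcNAc,6S, which can become unmeasurable ahead of the other disaccharides, probably through background from the analogue standard. You are measuring two dominant components in ample material, against an equally strong calibrant. A small background in a minor component's channel won't change your answer.

For each disaccharide, divide its peak area by the internal standard's area in the same injection, and call that ratio R. With equal spikes, the calculation is

amount in sample = amount in calibrant × R(sample) / R(calibrant).

Use each disaccharide's own calibrant ratio, because the two won't necessarily ionise equally well. Then correct for dilution and the fraction injected, and divide by the mass digested if you want amounts per milligram.

Keep the routine spiked and unspiked blanks in your sequence, as with any analogue standard. There is no need to rework the assay for trace sensitivity, so use the ordinary ratio.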